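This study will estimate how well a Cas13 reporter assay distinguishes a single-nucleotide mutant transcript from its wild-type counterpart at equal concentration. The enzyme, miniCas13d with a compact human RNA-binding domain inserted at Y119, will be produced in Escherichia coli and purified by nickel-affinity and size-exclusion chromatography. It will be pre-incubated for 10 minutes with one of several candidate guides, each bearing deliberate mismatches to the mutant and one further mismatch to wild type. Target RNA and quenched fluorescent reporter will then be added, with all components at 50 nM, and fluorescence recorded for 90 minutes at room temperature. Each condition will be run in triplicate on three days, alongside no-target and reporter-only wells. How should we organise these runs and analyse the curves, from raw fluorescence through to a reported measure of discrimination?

My first thought is that the inserted RNA-binding domain could stabilise mismatched targets and let wild type activate the enzyme. But this fusion is the enzyme being evaluated, and every guide is tested against both transcripts, so any such tolerance is part of the measured performance. I would need the parent enzyme only to claim that the insertion improves discrimination.

I also notice that reporter is equimolar with enzyme and could run out, letting wild type catch up with mutant by 90 minutes. That could compress an endpoint ratio, but the full time course lets me compare rates instead.

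I would therefore run the design as planned, placing each guide's mutant, wild-type and no-target triplicates on the same plate from one enzyme-guide mix, alongside reporter-only wells. I would vary positions between days, keep gain and temperature fixed, start paired targets together and read immediately, then about every 30 to 60 seconds. At each time I would subtract that guide's mean no-target signal, which already includes reporter background, using the reporter-only wells to check drift and target-independent cleavage. Next I would fit each well's early linear slope, using a preset rule such as the first 10 to 20% of the fully cleaved signal. If curves bend too quickly, I would fit an exponential approach to the plateau and take amplitude times rate constant as the initial slope.

For each guide, I would average the triplicate slopes within each day and divide mutant by wild type, then report the geometric mean of the three daily ratios with an interval calculated on the log scale. Where wild type is indistinguishable from background, I would give a lower bound based on the detectable rate. I would show both rates beside the ratio, so that a nearly inactive guide cannot win, and call the result fold discrimination at 50 nM target.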